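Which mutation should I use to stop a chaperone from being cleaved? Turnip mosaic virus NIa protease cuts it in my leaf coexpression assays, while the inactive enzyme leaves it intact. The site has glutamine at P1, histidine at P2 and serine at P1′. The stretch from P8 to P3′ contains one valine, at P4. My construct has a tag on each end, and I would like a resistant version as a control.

**Best answer:** The usual first move is to replace the P1 glutamine with alanine, and that is what I would do here.

That substitution can fall short when P5 is also valine. The likely explanation is that the enzyme moves one residue upstream, using that valine as P4 and the newly added alanine as the small P1′ residue it prefers. Such a site calls for alanine at both P2 and P1.

Your region, however, has its only valine at P4. If you slide the cut one or two residues in either direction, no alternative register has valine in the required position. You have no reason to alter the histidine as well.

Make the single mutant and run it alongside wild type, each with active and inactive protease. Probe for both tags, because one product may barely accumulate. Call the mutant resistant if its fragments are undetectable while the wild type is clearly cut. A strong full-length band is not enough, since it can persist when cleavage is partial.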